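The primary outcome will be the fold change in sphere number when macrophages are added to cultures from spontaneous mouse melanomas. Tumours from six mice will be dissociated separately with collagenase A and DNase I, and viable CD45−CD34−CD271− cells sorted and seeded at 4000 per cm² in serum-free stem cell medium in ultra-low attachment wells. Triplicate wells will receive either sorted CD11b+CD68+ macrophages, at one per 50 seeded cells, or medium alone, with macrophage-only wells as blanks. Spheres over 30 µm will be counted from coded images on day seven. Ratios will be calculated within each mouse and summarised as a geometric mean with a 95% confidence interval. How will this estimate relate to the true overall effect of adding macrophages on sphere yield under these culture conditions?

One way the ratio could be inflated is if macrophages formed countable objects themselves. You are adding only 80 per cm², however, and it takes several to make a clump over 30 µm. They are unlikely to expand much in this medium, so they would matter only if tumour spheres were very scarce. Your macrophage-only wells check for this, and for sphere-forming tumour cells carried through the sort.

Aggregation is another consideration, since spheres at 4000 cells per cm² need not be clonal. That would limit a claim about the frequency of stem cells, but your outcome is overall sphere yield. If macrophages change that yield through survival, growth past the size threshold or cell cohesion, all of these belong to the effect you are measuring. Their own bulk, at 2% of the seeded cells, should move few clusters across the threshold.

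Your estimate should therefore be approximately unbiased for the typical fold change caused by adding these macrophages to this sorted population under these conditions. Taking ratios within each mouse cancels differences in baseline sphere formation, and the geometric mean suits a multiplicative effect. Calculate the interval from the six log ratios, using five degrees of freedom, and transform it back. It may be fairly wide, but there is no evident reason for the estimate to run materially high or low.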